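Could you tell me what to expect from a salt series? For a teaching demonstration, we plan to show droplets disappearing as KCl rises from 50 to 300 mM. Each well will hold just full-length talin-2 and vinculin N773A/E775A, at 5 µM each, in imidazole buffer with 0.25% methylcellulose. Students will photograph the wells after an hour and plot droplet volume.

Your demonstration relies on one disabled interaction being enough to switch a system. Wherever two mechanisms sustain a state, the survivor can make the loss of its partner invisible.

Pharmacologists meet this with high doses of lidocaine. Mouse nerves lacking two channels that normally trigger peptide release still release it, because the dose recruits a separate route, and the channels seem dispensable.

For you, the sustained state is closed vinculin. N773A/E775A loosens one head–tail contact while another holds on. Expect essentially no droplets even at 50 mM, leaving students nothing to dissolve and no evidence of salt sensitivity.

You need both contacts disrupted to condense talin-2 without another activator. Use full-length vinculin with K944Q/R945Q/K1061Q added to your two substitutions, and don't swap in the D1 talin-binding fragment, which also fails. Before class, try 1 to 6 µM of each protein at 50 mM KCl, counting salt from the stocks. Choose a concentration with plentiful droplets and build your series from there.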